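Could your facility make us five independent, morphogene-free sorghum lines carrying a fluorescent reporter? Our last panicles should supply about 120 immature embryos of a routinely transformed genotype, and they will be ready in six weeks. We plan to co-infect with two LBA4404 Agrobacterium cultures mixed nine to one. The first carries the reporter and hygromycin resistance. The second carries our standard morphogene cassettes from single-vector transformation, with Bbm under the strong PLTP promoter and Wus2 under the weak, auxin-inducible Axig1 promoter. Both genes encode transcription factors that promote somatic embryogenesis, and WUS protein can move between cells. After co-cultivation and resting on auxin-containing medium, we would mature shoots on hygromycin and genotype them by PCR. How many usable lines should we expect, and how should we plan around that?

The scheme needs a cell that receives only the reporter to form an embryo with help from a neighbour that receives the morphogenes. The yield depends on whether that help actually arrives.

Reporter delivery is unlikely to be limiting, since its strain makes up nine tenths of the inoculum. Failure to induce Axig1 is also unlikely, because the resting medium contains auxin. The difficulty is the amount of signal leaving each helper cell. The standard cassettes were built to act within the cell carrying them, where a little Wus2 cooperates with abundant Bbm. Here the protein known to move is the weakly expressed one, and Bbm is not expected to travel usefully. WUS typically spreads only a few cell layers, becoming diluted as it goes, and helper cells will be about tenfold scarcer than in an undiluted infection.

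Cells containing the morphogenes should consequently win the race to form embryos. Hygromycin will remove those lacking the reporter and leave those carrying both T-DNAs. Co-delivery is common because the same accessible cells tend to receive both. Healthy resistant shoots could thus look like success until PCR rejects them.

As an illustration, a 20 percent transformation rate would give 24 events from 120 embryos. If assistance to neighbours is poor, perhaps a tenth would lack morphogenes, and only some of those would express well and establish. Unassisted regeneration could add a few, but routine transformation with morphogenes says little about that rate. Segregating the helper away would cost another generation and work only for unlinked insertions.

The reasonable expectation is zero to two usable lines. That range is rough, but falling short of five is likely, and there are no spare embryos for a second attempt.

The six weeks should go into rebuilding the helper with Wus2 under a strong promoter, such as the PLTP already in hand, and without Bbm. Strong expression should stimulate neighbours while tending to impair regeneration of the helper cells themselves. With that construct, the planned ratio, selection and PCR can stand, and five lines become plausible, though not assured.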